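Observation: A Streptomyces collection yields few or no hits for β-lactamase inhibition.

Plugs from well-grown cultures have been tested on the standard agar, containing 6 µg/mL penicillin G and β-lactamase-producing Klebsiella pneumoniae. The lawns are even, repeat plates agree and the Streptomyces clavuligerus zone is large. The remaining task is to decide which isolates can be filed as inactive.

Possible cause: The penicillin dose may be too low to expose weak producers. Partly blocked β-lactamase probably still copes with 6 µg/mL, yet fails against ten times as much. A strong control clears the lawn at either dose, so it cannot flag the problem, and neither can repetition.

Remedy: Retest before filing any isolate. To three 100 mL portions of indicator agar, add 0, 10 and 100 µL of 60 mg/mL penicillin G, giving 0, 6 and 60 µg/mL. Put plugs from the same culture on each. Sterile plugs must leave no zone. If the highest dose thins the lawn, titrate to the most penicillin that permits even growth.

Interpretation: A zone on both penicillin plates alone marks a candidate inhibitor, and one restricted to 60 suggests weaker or less plentiful activity. A zone on the penicillin-free plate signals an antibiotic. Report three blanks as "not detected," with the medium, culture age and doses.

Limits: The higher dose has not been optimized, and how often producers are missed is unknown. A weak-producer control is the best local check.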